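A worm biologist would naturally assume that L-glucose, the mirror-image sugar that isn't metabolised, controls only for osmotic stress. But it can reproduce a response to ordinary glucose, possibly through shared chemistry. Unless water and sorbitol are also tested, a real sugar effect gets dismissed.

I read of a similar trap in flies. A protein that blocks synaptic release is compared with a disabled version to see how neurons branch. The disabled version can shift branching slightly too, perhaps through leftover activity. In each case, the control travels some way with the treatment and narrows the gap.

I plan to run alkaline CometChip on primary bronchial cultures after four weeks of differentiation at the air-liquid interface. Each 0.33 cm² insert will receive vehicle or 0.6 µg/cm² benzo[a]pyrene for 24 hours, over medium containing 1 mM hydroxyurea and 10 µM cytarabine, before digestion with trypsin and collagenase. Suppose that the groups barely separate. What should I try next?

I should ask what my controls are receiving, since any activity of their own comes off my effect. Here the counterpart of the mirror sugar and the disabled protein is vehicle plus two repair inhibitors. If that breaks DNA, I could mistake responsive tissue for unresponsive tissue, and be tempted to trap harder.

In fact this standard mixture, tolerated by monolayers, raises control damage in differentiated cultures, and nobody knows why. Unlike a sugar, it can't be exchanged for something inert, since it makes the adducts visible. So I would go down to 0.25 mM hydroxyurea with 2.5 µM cytarabine, alongside half, double and none, each with its own vehicle control. I would keep my benzo[a]pyrene dose, since about 0.57 µg/cm² suffices, and look for separation from controls near 20% tail DNA.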